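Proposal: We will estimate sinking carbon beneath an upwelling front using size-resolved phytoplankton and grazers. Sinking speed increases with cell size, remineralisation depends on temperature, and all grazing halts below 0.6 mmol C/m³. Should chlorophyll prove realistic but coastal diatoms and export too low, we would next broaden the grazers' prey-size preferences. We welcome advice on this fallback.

Review: The fallback leaves every consumer with the same quitting point. Equal shelter for unequal competitors tends to reward those most efficient at acquiring resources. Here that probably means tiny cells, which barely sink, so the front would appear to export too little carbon.

Broader preferences are unlikely to change much. A shared refuge can keep diatoms rarest despite good chlorophyll, and its size dependence should be settled first. Replace the cutoff with T = a·V^0.27 mmol C/m³, where V is grazer volume in µm³, and drive ingestion by the preference-weighted food in excess of T. Try a = 0.012 and 0.025 beside the unchanged model. Since this scaling has only narrow modelling support, select among them using local group biomass and the zooplankton-to-phytoplankton carbon ratio before adjusting anything else.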